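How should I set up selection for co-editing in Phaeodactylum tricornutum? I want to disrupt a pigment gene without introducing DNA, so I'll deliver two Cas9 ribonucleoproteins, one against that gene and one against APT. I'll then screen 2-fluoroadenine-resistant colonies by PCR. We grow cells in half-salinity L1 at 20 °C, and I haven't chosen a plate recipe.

Best answer: Everything you screen must first survive a selection imposed soon after editing. It's tempting to design such a step from a pathway diagram and a toxicity test on the starting strain. Those can mislead, because neither observes the cells you need, the new mutants trying to establish colonies.

In your case, both would steer you towards plates containing the drug alone. Adenine harms wild-type Phaeodactylum, and APT knockouts have lost the enzyme that salvages it, so why supply any? Yet leaving it out costs you knockouts. Since only some carry the second edit, you could find no pigment mutant and blame a perfectly good guide.

Put adenine in. It substantially raises recovery of APT knockouts without spoiling selection. Nobody knows why, and the size of the benefit isn't well established.

Give the cells about two days without selection. Then spread the whole transformation, at several densities, on half-salinity L1 agar with 10 µM 2-fluoroadenine (1.53 mg/L) and 5 mg/L adenine free base. Plate a guide-free control on the same agar, where it should give no colonies. Allow two weeks or more, restreak the survivors from the adenine plates, and genotype both alleles of each gene.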